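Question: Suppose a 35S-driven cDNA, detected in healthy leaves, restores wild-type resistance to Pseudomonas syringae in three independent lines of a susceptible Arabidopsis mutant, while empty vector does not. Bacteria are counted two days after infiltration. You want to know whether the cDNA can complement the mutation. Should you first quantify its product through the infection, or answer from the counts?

Model answer: A chance insertion effect is excluded by agreement among three lines. More interestingly, expression is known only before treatment, and treatment can change it. Pseudomonas infiltration may lower, spare or raise 35S output, inconsistently between labs, so any claim about its amount must be checked in infected tissue. A failed rescue, for example, might merely reflect too little protein.

Here, however, rescue succeeds, and the question is only whether it can. Output may well have changed, but a reduced level can still complement, and whatever was present was evidently enough. No value from an expression time course could reverse that answer.

Take the second course. Present the counts for wild type, mutant, empty vector and all three lines, and conclude that the cDNA complements.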